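A hasty reader, finding almost no molting hormone in a crab's storage organ, would conclude that it had been secreted. But the hormone occupies small regions that are easily lost in dissection, especially near the molt. An incomplete organ can look almost emptied, while a more evenly spread peptide seems normal.

The general lesson is that collecting a sample can selectively remove the part that matters, and the shortfall then passes for a property of the sample.

**Worked case**

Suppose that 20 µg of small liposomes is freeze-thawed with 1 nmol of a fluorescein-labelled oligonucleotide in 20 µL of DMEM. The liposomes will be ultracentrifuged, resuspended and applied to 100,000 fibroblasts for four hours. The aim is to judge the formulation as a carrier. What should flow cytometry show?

Only retrieved material reaches the assay, so a failure of retrieval will resemble a failure of function. Pelleting stands in for dissection, and the loaded liposomes for the hormone-rich regions. The cells may well be dim, and a useful formulation could be rejected.

The grounds for suspicion come from extracellular vesicles. At about 15 µg, one ultracentrifugation after loading can take away nearly all their oligo signal, probably through poor recovery. Liposomes need their own check, since sedimentation depends on size and density. Capture matched portions on suitable beads before and after spinning, and compare fluorescence.

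An organ must be dissected, but this collection step is optional. Unless recovery proves good, apply the complete loading mixture in a final 250 µL. Give control cells the same 1 nmol without liposomes, also 4 µM, and subtract their fluorescence to estimate the carrier's contribution.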